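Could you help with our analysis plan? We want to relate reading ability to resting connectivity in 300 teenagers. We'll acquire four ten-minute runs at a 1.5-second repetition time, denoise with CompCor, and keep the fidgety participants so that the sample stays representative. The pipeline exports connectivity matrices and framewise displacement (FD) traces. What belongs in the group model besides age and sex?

You are about to turn a detailed record of a nuisance into covariates. Whatever gets lost in that reduction goes unadjusted, and can be attributed to any trait it accompanies.

The customary choice, mean FD, treats constant jitter, slow fluctuations and rare jerks as interchangeable. If weaker readers favour one pattern, your reading effect could be exaggerated or masked.

Those patterns reflect reproducible dimensions of motion, so use several principal components. For each trace, calculate mean, median, standard deviation, skewness and log maximum, plus a fitted gamma's shape and log scale. With a maximal overlap wavelet transform, obtain the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz. Add the three Hurst estimates of persistence from MATLAB's wfbmesti.

Average these twelve features across runs, standardize, and enter about five component scores. Test reading ability against both scores and features. Finally, regress the scores out of connectivity and check whether the features predict the residuals, using partial least squares with permutations. Add components until that prediction is no longer detectable.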